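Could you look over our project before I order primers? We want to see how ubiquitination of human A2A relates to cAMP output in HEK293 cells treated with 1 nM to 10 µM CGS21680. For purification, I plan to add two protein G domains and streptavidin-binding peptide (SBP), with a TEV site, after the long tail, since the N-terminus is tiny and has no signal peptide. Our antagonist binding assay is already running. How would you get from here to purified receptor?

Move the cassette to the N-terminus before you order anything. Despite the tail's length, your design can be expected to need about 20 times more agonist for a half-maximal cAMP response, probably because Gs coupling suffers. Antagonist affinity would remain normal, so your assay would give no warning. The tiny N-terminus tolerates the same cassette and gives wild-type responses.

1. Clone the promoter, Kozak sequence, start codon, two protein G domains, TEV site, SBP and full-length A2A, finishing at its native stop. The missing signal peptide is no reason to avoid this layout. An N-terminal FLAG and twin Strep tag also preserves function if you prefer something smaller.
2. Pick about three stable clones and make untagged lines alongside them. Use saturation binding to obtain Kd and Bmax, then pair lines of similar expression. Otherwise, surplus receptors may cover up a defect.
3. Measure cAMP across the entire dose range, as 10 µM alone could look normal in an impaired line. Divide the tagged EC50 by the untagged EC50. Proceed if the result is close to one, allowing for differences among clones, and the plateaus agree.
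4. Solubilise membranes in 0.1–0.5% dodecyl maltoside, using 4 to 8 mg per mg of protein. Clarify and dilute to 0.1–0.2%. Capture on IgG, release with TEV, recapture on streptavidin and elute with biotin. Take untransfected cells through every stage.
5. Find out how much receptor is at the surface. Your eluate will include immature, chaperone-bound receptor from the endoplasmic reticulum, whose ubiquitin may reflect quality control.

Normal cAMP curves do not guarantee normal ubiquitination, so verify your main findings with untagged receptor. This advice rests on human A2A in your cell type, and you should recheck it if you change either.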